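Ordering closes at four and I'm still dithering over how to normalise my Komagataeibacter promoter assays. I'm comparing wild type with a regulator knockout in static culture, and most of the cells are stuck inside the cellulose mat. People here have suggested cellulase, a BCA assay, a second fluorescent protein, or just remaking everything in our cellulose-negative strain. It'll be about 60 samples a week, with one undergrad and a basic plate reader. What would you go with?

Order cellulase. Digesting the mat releases the cells, so you can normalise to OD600 while keeping your existing strains and static conditions. Get the liquid Trichoderma reesei preparation (Celluclast or equivalent), plus 0.22 µm filters and, assuming a fluorescent reporter, black clear-bottom plates.

Grow small cultures and digest each one whole, so you sample both mat and liquid. Start with 1 to 2% (v/v) filtered enzyme in 50 mM citrate buffer at about pH 5, shaking at 30 °C for two to three hours. Spin, wash and resuspend in PBS, then read fluorescence and OD600. Washing removes the coloured medium and enzyme, and neutral pH matters because acid quenches GFP. Sixty samples is two comfortable batches for an undergrad.

Pilot it on your thickest mats, check for leftover clumps under the microscope, and use the same digestion time throughout. Include reporter-free cells for background. If signal shifts during digestion, add chloramphenicol to block new protein synthesis.

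BCA is the fallback if digests stay cloudy, but it needs thorough washing and lysis. A second fluorescent protein means cloning and suits imaging better. I would skip the cellulose-negative strain, because losing the mat changes oxygen exposure and may change the very regulation you are measuring. Having the cellulose defect in both strains cancels this only if it doesn't interact with your knockout, so before switching you would need to show that both backgrounds give the same knockout to control ratio.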